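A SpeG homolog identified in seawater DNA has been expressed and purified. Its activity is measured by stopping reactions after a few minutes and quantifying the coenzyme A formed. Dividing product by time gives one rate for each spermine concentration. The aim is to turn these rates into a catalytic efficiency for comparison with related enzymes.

Ordinarily one adds buffer-diluted enzyme last, which assumes that its state is independent of its history. SpeG may violate this assumption because spermine also binds allosterically.

As an unproven model, let a fraction f be primed, averaged over the assay. At low spermine concentration S,

v ≈ E·S·[f·a + (1 − f)·b],

where E is enzyme concentration and a and b are the primed and unprimed efficiencies. If f stays near zero, we measure b. Turnover that is tens of times lower, combined with half-saturation that is tens of times higher, can leave apparent efficiency roughly a thousandfold below a. If f rises with S, v grows faster than linearly, producing a sigmoid.

To measure a, we must therefore raise f before timing begins. Store enzyme with 4 mM spermine, keep 0.4 mM in its 40× stock, and include the 10 µM carryover in S. Pre-incubate at each concentration until rates become independent of waiting time, then trigger with acetyl-CoA. An unprimed series under identical conditions tests whether this homolog behaves that way.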